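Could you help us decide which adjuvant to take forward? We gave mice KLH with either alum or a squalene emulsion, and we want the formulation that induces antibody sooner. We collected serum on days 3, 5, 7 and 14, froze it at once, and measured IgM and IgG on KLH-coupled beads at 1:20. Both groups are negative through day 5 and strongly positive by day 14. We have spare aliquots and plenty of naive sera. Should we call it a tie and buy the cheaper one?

Active complement in unheated serum can cut bead signals roughly two- to tenfold, hiding early responses while strong ones stay positive. Your tie could therefore be false, and dilution may not recover scarce IgM.

Heat aliquots once at 56°C for 30 minutes, then test at 1:20. Set each isotype's cutoff at the mean plus three standard deviations of about 25 identically heated naive sera. Results vary between labs, so run unheated portions alongside. If heating separates weak samples from negatives better, rank the adjuvants using onset days from the fully heated series.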